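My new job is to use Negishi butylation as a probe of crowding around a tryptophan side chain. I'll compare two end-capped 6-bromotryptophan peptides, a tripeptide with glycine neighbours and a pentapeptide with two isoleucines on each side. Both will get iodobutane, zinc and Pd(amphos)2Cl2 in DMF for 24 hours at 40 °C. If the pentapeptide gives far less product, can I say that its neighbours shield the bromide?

I notice that the change meant to add bulk also alters how readily the molecule dissolves. Equal amounts weighed out needn't mean equal concentrations, and a compound sitting on the bottom of a vial will seem unreactive however exposed its reactive site is.

Four isoleucines could well put my pentapeptide in that position. Its yield would fall in exactly the direction that shielding predicts, and I'd report a steric effect that was exaggerated or absent.

For hydrophobic bromotryptophan peptides, dissolving badly in neat DMF is associated with stalled coupling and substantial debromination, and probably causes them. I need a medium that holds both substrates. DMSO is compatible with the reaction, and the limited evidence favours DMF/DMSO at 3:1 to 3:2 over pure DMSO. I'll run both peptides in dry 3:2. Although some leftover solid can be acceptable in a synthesis, my comparison needs two clear solutions, so I'll dilute both equally if necessary. I'll also count debrominated peptide separately from product. Only a gap that survives those conditions will be worth investigating as shielding.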